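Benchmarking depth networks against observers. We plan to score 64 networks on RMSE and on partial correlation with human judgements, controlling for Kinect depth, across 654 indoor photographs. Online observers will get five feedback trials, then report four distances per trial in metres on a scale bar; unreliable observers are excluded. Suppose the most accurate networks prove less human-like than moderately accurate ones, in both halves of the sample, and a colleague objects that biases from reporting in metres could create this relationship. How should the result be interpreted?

Let's write down what reporting in metres could do. Observers might stretch or shift the scale, round their answers, or compress far distances. Our score correlates what remains of human and network estimates after regressing out Kinect depth, so a common stretch or shift disappears exactly. Rounding mostly adds noise, weakening every correlation. Network RMSE never involves the observers.

Nonlinear compression is the colleague's best case, because it survives linear adjustment and would recur in both halves. If middling networks compress similarly, they gain some similarity. But to create the relationship, that curvature must outweigh the scene-dependent errors and arise from reporting rather than perception. Over a few indoor metres, with feedback, a straight line should absorb most of the compression, so we would expect a modest contribution. We can check by controlling for a spline of Kinect depth, which removes any smooth shared distortion of the scale.

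We should therefore read the result as a real divergence between accuracy and human-likeness on these photographs: moderately accurate networks share more of people's error pattern, while the best make errors that resemble ours less. Reporting bias is an unlikely explanation, although the result does not show that improving accuracy necessarily makes a network less human-like.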